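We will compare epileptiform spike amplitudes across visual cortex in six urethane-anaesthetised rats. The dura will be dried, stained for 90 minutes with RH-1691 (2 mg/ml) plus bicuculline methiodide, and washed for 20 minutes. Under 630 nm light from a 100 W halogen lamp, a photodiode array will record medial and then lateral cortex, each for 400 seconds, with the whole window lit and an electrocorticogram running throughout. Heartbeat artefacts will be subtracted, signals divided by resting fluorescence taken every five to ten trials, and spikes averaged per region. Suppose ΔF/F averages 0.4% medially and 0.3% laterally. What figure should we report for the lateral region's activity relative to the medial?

The signal begins as a voltage change in cortical membranes, but only some of the applied dye reaches them. Some is washed away, and some remains in the dura and other unresponsive tissue. Dye in active membranes supplies ΔF, whereas all the retained dye, plus autofluorescence, supplies F. Uneven staining or dural thickness can therefore change ΔF/F between regions even when their voltage changes are identical.

Illumination then converts some dye into nonfluorescent products. Because the whole window is lit, lateral cortex has already received 400 seconds of light when its recording begins. Its average exposure is about 600 seconds, against 200 medially. Heartbeat subtraction does nothing about this loss, and dividing by updated resting fluorescence corrects it only if responsive dye and background fade in proportion. They occupy different depths and chemical environments, so that cannot be assumed. As a rough illustration, a 35% loss of responsive dye with a 13% fall in total fluorescence would produce the entire difference. Such losses are plausible over many minutes of intense illumination, and averaging six rats recorded in the same order preserves the bias.

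The spikes themselves could also weaken as bicuculline clears after washing. The electrocorticogram should reveal a change large enough to explain a 25% drop, making this the easier problem to exclude. A steady electrocorticogram would not, however, show that optical sensitivity was steady.

The arithmetic gives 75%, but that should not be reported as relative activity. Lateral cortex will probably read artificially low, and equal activity is compatible with these values. Both regions should be recorded simultaneously, or in short alternating blocks with the starting region balanced and the light shuttered between them. Returning to medial cortex afterwards would test the drift: a reading near or below 0.3% with unchanged electrical spikes would implicate optical loss. Only an exposure-matched ratio should be reported, with local electrical recordings to check that it reflects activity rather than staining.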